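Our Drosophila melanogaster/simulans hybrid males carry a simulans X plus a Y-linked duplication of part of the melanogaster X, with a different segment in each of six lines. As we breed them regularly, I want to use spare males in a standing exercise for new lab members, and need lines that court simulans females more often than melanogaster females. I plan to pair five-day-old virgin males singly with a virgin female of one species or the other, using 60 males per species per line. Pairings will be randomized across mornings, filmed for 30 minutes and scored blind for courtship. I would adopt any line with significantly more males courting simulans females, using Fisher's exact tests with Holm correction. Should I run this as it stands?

For this screen to give you a dependable exercise, the males must court, a useful difference must be detectable, and that difference must recur when new members repeat the assay.

These hybrids are expected to be sterile, but sterility does not prevent courtship, and you already breed them regularly. A duplication could make a line sluggish or weaken any bias towards simulans, so the simulans X alone guarantees nothing. However, you are measuring each line directly, and one that barely courts or courts both species equally should simply fail your criterion.

The females could also contribute to the difference, since the species differ in movement and rejection behaviour as well as pheromones. That would matter if you were attributing the result to a particular cue or gene. You only need males to court one species more often, whatever the cause, and scoring courtship does not require the female to accept. Single pairings measure just that, while randomized mornings and blind scoring deal with day effects and observer expectations.

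That leaves the numbers. With 60 males per species, the standard error of the difference is at most about nine percentage points. Even at the strictest Holm threshold, about 0.008, you have roughly 90% power for a contrast such as 70% against 33%. You could miss a modest bias, but it would make a poor exercise anyway. Similarly, if nearly every male in a line courts both species within 30 minutes, that line is unsuitable for this assay. The selected lines may look somewhat better in the screen than they will later, but Holm correction limits the chance of adopting any with no real difference to 5% or less.

The screen directly tests the behaviour you want new members to see, so yes, run it as it stands.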